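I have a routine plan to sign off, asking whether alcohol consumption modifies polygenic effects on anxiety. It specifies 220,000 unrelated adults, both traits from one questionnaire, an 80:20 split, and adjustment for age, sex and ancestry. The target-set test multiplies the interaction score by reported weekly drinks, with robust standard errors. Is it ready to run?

Drinking is heritable, and people may drink because they're anxious. So the explanatory variable could already encode the thing being explained, which lets a model succeed for the wrong reason.

If anxiety strengthens genetic effects on drinking, discovery will find those variants, and score times drinks will contain anxiety weighted by a squared genetic value. We'd get a positive coefficient and announce the interaction backwards. The robust errors don't reassure me, as the estimate itself is biased.

I'm sending it back. We need an additive discovery scan of drinking, and its polygenic score must replace reported drinks in the product. Reported drinks stays as a main effect, along with the additive and interaction scores. If the drinking score predicts poorly, this method won't serve. Otherwise we run it, repeat both scans and the test with anxiety as the exposure, and correct for both directions.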